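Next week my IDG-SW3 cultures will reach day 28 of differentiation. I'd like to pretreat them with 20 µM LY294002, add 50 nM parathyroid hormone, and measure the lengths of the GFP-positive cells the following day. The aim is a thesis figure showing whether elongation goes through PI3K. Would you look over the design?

Add wortmannin wells to that first run. In these cells LY294002 blocks elongation and wortmannin doesn't, so with one drug your conclusion would depend on which you picked. Try titrating wortmannin, which is chemically unrelated, up to 1 µM, and replenish it during the incubation. Blot for phospho-Akt early and late under both drugs, and correct the dosing if the signal lingers or returns. Once both keep it down, call PI3K required only if both stop elongation. If LY294002 alone still does, present its effect as a suspected off-target action.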